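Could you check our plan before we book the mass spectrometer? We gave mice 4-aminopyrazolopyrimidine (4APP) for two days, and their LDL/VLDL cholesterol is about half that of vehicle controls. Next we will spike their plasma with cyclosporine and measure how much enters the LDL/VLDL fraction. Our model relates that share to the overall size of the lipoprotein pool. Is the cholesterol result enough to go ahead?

The usual check is cholesterol, whose weakness is that it cannot confirm removal of oxidized LDL. After 4APP, heavier oxidation of the remaining particles can cancel the fall in their number. That matters when oxidized LDL is the exposure being tested, but your model concerns overall pool size, for which cholesterol is suitable.

Go ahead. Confirm that the decrease exceeds assay error and control variation, spike equal plasma volumes identically, and plot the share of drug in LDL/VLDL against each mouse's LDL/VLDL cholesterol.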